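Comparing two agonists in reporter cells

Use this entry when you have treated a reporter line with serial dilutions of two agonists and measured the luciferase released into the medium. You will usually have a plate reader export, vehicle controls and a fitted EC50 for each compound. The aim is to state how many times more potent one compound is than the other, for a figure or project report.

1. **Obtain full, matched curves at two or more times before dividing EC50s.** As signal accumulates, slow agonists can keep gaining apparent potency after fast ones level out. Good replicates at one endpoint cannot expose this. Try 8 and 24 hours for interferon reporters.

2. **Allow for a 100-fold shift, and verify both early plateaus.** Truncated curves give unreliable fits. This allowance rests on sparse evidence and is never a correction factor.

3. **Calculate R = EC50_B/EC50_A per time and S = EC50(early)/EC50(late) per compound.** S_A/S_B tells you how far R moved.

4. **Test log(S_A/S_B) against zero using independent experiments.** If it differs, extend the time course, because R may still be changing.

5. **Track a loading-normalized upstream marker for several hours at each compound's EC80.** Equally effective doses make onset comparable. Note when the EC80 was defined, since it can move too. A lag alone identifies no mechanism.

6. **Report one ratio for the window only if the shifts agree.** Otherwise, label each with its time, as neither is definitive. A lone endpoint needs a warning that other times could give very different gaps, unless equilibrium has been demonstrated.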